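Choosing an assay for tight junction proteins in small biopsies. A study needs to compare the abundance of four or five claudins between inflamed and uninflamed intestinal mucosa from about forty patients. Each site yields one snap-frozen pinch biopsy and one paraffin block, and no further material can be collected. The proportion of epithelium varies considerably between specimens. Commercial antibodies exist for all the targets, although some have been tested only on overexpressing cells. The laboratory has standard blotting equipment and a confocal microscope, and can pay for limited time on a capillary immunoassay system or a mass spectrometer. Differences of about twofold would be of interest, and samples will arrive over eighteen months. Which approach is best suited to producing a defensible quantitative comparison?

Targeted mass spectrometry on the frozen biopsies is the best primary assay, with immunofluorescence on the paraffin blocks as support. Parallel reaction monitoring with heavy-isotope peptide standards measures all the claudins and several epithelial markers in one injection, avoids uncertain antibodies, and should comfortably resolve twofold changes.

Pilot it first on comparable non-study tissue, because claudins yield few usable peptides and scarce ones such as claudin-2 may be undetectable in uninflamed mucosa. Aim for two unique peptides per protein, a linear dilution response and a coefficient of variation below 20%. Homogenise whole biopsies in 5% SDS, digest 20 to 50 µg by S-Trap or SP3, and keep the remaining lysate. About eighty samples plus controls should need roughly a week of instrument time.

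Normalisation matters as much as the platform, since epithelial loss will look like claudin loss when results are expressed per total protein. Use a panel such as keratin 8, villin and EpCAM, checking that the markers agree because inflammation can alter each. Report both total-protein and epithelium-normalised values, and analyse paired log ratios within patients.

Store biopsies at −80°C and process them together at the end, or in a few batches, keeping pairs together, randomising order and including a pooled reference. Leave blocks uncut until staining, as stored sections lose antigenicity. Then score inflammation on H&E and measure claudin staining blind within a pan-cytokeratin mask, using fixed confocal settings. This shows redistribution and crypt-to-surface differences that lysates miss, but is only semiquantitative. Validate those antibodies on fixed cells with endogenous expression and matched knockouts or knockdowns.

Capillary immunoassay is the better choice if the pilot misses key targets or protein yields are very low, since it needs only a few micrograms per target. Each antibody would need its specificity and linear range established on that system. Identify peaks by knockdown across the full size range, since an endogenous claudin occasionally runs well above its overexpressed counterpart, probably as an SDS-stable oligomer. Conventional westerns are best kept for antibody validation, as they use more tissue and compare poorly across many gels.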